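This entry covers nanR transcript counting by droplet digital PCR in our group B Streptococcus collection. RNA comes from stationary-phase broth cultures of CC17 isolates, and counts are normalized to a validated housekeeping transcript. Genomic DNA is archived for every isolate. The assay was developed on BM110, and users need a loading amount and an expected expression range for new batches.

1. Do not set the range from BM110 alone. It lacks SagCOH1II, the restriction-modification system found in about 91% of CC17 isolates. The system obstructs transformation and raises nanR transcription by methylation, so our convenient strain reads like a deletion mutant. Absolute counting cannot correct an atypical baseline.
2. Screen each isolate for the system by PCR, because a clonal core genome does not guarantee shared mobile genes.
3. Digest archived DNA with an enzyme that this methylation blocks, because a detected gene may be broken. Active carriers resist cutting, while BM110 DNA should be cut.
4. Check for the recognition motif just upstream of nanR, since the effect depends on that site.
5. Titrate cDNA from one carrier and one noncarrier before loading a batch. About nine isolates in ten should exceed BM110, and an input suited to it could leave too few negative droplets.
6. Run both controls every time, and set separate ranges by carriage, using isolates as replicates. Support from natural noncarriers is limited, so verify that they cluster with BM110 and investigate other causes if they do not.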